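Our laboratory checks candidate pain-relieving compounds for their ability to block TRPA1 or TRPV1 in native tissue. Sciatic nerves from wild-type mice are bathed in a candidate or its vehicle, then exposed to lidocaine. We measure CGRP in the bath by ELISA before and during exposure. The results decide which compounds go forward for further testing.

1. Stimulate once with 10 mM lidocaine for five minutes at 32°C. Losing either channel removes over 90% of this response, so an effective blocker should show clearly.
2. Do not use 30 mM to boost the signal. Normal release falls, while channel-independent release, partly from internal calcium stores, appears and could make a good blocker look weak.
3. Dilute clinical solutions, because 1% is already about 37 mM.
4. Subtract the preceding baseline to isolate evoked CGRP, then compare candidate with vehicle by Mann–Whitney test.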